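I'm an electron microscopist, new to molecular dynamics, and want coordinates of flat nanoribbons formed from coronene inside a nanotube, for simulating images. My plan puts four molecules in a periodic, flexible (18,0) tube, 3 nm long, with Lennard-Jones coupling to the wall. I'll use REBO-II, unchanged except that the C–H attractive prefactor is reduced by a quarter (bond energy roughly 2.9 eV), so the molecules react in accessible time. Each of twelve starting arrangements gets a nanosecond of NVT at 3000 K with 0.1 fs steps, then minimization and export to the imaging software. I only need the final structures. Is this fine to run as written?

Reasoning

The four molecules supply 96 carbons and 48 hydrogens. A flat ribbon requires some hydrogen to leave so that the molecules fuse, but the rest must stay to cap the edges. The 0.1 fs step is amply short, and a wall coupled only through Lennard-Jones forces cannot bond to the contents, so neither threatens that outcome.

The fate of the hydrogen matters more. At 3000 K, kT is about 0.26 eV, so a 2.9 eV bond should break on roughly the nanosecond scale, as intended. However, the weakening applies equally to the future ribbon edges. Meanwhile, the H–H bond keeps its strength of about 4.5 eV, so a freed atom gains around 1.6 eV by pulling off another hydrogen. The periodic tube retains the resulting H₂, but returning that hydrogen to carbon is now much less favourable. The edges are therefore likely to be progressively stripped.

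Bare carbon edges at this temperature form pentagons, curl and bond to each other. An (18,0) tube is about 1.41 nm across, which, after allowing for the van der Waals gap, leaves room for a cylinder about 0.7 nm across. That suits a fullerene or a narrow inner tube, and 96 carbons are enough for a short capsule. Minimization would preserve such connectivity, and all twelve starts share the same bias.

As written, the runs will probably give curled fragments, partial cages or short tubes instead of flat ribbons, although the extent of closure within a nanosecond is uncertain. Since only final coordinates are needed, the better plan is to build hydrogen-terminated ribbons directly from fused coronene units, place them in a tube whose length accommodates them, and relax them with unmodified REBO-II plus the wall coupling before export.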